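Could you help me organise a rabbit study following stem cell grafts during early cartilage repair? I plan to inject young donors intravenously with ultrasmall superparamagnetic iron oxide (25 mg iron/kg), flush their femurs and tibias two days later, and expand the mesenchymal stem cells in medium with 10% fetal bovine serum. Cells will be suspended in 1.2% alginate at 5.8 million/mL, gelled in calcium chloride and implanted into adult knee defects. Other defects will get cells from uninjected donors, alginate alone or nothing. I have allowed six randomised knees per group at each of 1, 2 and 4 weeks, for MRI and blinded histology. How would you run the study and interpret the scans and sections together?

Heavy iron loading can impair stem cells, but uptake in the donor marrow should be modest, and expansion dilutes it further. Meaningful toxicity is unlikely, and your unlabelled grafts already provide the comparison for repair.

Keep expansion short and matched to retain the label, and confirm contrast in a cell-loaded gel before surgery. Four groups at three times require 72 knees, or 36 rabbits if treated bilaterally, with rabbit included in the analysis. Make uniform trochlear defects, acquire T2 and T2* maps after implantation and before each harvest, and cut sections in the imaging plane. Use Prussian blue for iron, safranin O and collagen II for matrix, and a macrophage stain to identify scavenged label.

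Labelled grafts should initially look darker than unlabelled ones and then fade. Darkness locates iron, so let the sections establish whether it lies in intact cells within the alginate. Run the study as planned, using MRI for graft location and retention, and histology against the alginate-only and empty defects for early repair.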